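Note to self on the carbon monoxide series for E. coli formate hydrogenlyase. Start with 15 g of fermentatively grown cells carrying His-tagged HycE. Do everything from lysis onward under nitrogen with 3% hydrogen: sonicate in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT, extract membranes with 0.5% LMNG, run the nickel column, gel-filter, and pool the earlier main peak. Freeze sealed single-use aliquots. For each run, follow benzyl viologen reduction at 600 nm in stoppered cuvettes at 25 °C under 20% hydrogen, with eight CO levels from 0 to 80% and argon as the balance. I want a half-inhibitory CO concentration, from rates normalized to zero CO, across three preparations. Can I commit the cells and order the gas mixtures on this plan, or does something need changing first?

Let's start with whether we will have active enzyme. Fermentative growth induces the complex, and working under nitrogen with hydrogen protects its metal centres. LMNG is mild, 1 mM DTT is tolerated by common nickel resins, and sealed single-use aliquots avoid repeated thawing and air exposure. The earlier main peak is the sensible place to find the assembled complex. Even if we lose some formate dehydrogenase, our assay feeds electrons in from hydrogen and does not need formate oxidation.

Could we be measuring another hydrogenase? E. coli also makes hydrogenases 1 and 2, which would confuse an assay on crude membranes. Here, though, we select for tagged HycE and then for size, and nothing stated suggests that they would follow it through both steps. The enzyme normally makes hydrogen, but it is reversible, and benzyl viologen is a suitable acceptor for the uptake direction.

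Next we should consider the gases. CO competes with hydrogen at the active site, so letting hydrogen vary would distort the curve. We hold it at 20% and exchange only argon for CO, which avoids that. The midpoint will be an apparent value for those conditions, which is what we asked for. Could CO reduce the dye itself? That would need a CO dehydrogenase, which E. coli lacks. Could the range miss the midpoint? At typical solubility, 80% CO gives roughly 0.8 mM in solution, and nickel-iron hydrogenases of the oxygen-sensitive kind are generally inhibited well within that range. Finally, normalizing to zero CO removes differences in active enzyme content, while three preparations give us real replication.

None of these concerns gives us a reason to change the design. I am fairly confident that it will yield a usable half-inhibitory concentration at 20% hydrogen, so we can commit the cells and order the mixtures as planned.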